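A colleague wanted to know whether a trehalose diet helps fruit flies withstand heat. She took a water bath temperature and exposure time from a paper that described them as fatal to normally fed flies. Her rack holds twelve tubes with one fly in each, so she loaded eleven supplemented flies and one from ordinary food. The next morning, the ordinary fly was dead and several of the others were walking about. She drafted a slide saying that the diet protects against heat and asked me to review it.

Repeat the exposure with equal numbers on each diet, planning for some ordinary flies to live, and hold back the claim until then. The slide assumes that every walking fly would otherwise have died, and one dead control cannot establish that. If the diet did nothing and each fly had an even chance, the control would die half the time while five or six supplemented flies typically survived.

1. Look up how many untreated flies the paper tested near this temperature and duration, since "fatal" may describe a single animal. When all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). This is 95% for one fly and 10% for thirty, and a different bath adds uncertainty. If no count is given, the baseline is unverified. Turning the bath up slightly would not verify it.

2. Choose the group size with surviving controls in mind, which is the change that matters most. Estimate their survival from ordinary flies in this bath, or try a range of rates. For 80% power at two-sided 5% significance, each diet needs about 16p(1 − p)/d² + 2/d flies, where p is the mean of the two survival rates and d is their difference. Separating 90% from 50% takes about 26 per diet.

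3. Assign flies to diets at random and put six of each in every rack. Five racks would cover that target. One rack is the bare minimum and would reveal only a very large effect.

4. Compare the diets using the flies heated together, with Fisher's exact test, and report the counts.

5. Choose an injury measure beforehand, such as climbing ability, and score survivors from both diets. A fly that walks may still be damaged.

For now, the slide should give the counts and say that this run cannot tell whether trehalose helps.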